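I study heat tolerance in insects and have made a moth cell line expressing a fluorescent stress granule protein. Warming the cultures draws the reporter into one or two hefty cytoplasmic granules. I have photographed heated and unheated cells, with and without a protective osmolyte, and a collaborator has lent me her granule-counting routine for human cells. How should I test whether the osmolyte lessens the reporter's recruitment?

With so few granules, recruitment could decline substantially without any disappearing. Her routine might detect heating perfectly well and miss that decline.

Instead, compare treatments on each cell's total granule area and its mean granule fluorescence divided by mean fluorescence in the surrounding cytoplasm. Ensure that segmentation accepts the biggest granules. Give granule-free cells zero area, leave their ratio blank, and note how common they are. This approach is extrapolated from sparse mammalian evidence, so first check that gentler warming produces values between your heated and unheated controls.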